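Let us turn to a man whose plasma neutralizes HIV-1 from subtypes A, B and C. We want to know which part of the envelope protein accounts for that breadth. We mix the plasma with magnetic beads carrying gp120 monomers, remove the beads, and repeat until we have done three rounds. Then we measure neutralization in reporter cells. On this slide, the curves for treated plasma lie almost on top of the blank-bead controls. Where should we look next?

You may want to cross off the V3-glycan site, since the famous N332 monoclonals bind monomers. Keep it, along with the apex, the interface and membrane-proximal gp41. Only the CD4-binding site has become unlikely, and even that is provisional.

Beads remove what binds the protein on them, and as many as half of broad plasmas that depend on N332 can keep most of their activity. We do not know why. Trimer preference and differences in glycosylation are both possible.

So ask the virus directly, whatever the beads say. Remove supersite glycans from sensitive pseudoviruses, singly and in pairs. Why pairs? An antibody deprived of one glycan can sometimes use the one next door. Now divide wild-type ID50 by mutant ID50. Losses greater than twofold in more than three backgrounds, ideally spanning subtypes, support N332 dependence. Compare their size and frequency with your results for the other sites before calling it dominant.

Some laboratories see little of this mismatch. Find out whether your cohort shows it by putting both results side by side for every donor.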